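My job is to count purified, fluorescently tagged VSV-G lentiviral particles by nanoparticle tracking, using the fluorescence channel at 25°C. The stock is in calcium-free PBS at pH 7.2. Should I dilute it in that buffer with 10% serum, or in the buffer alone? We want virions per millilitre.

The software scores each moving dot once. Anything travelling as a group therefore lowers the count and raises the apparent size. Candida yeast that fail to separate do this in a cytometer, where a whole clump makes one event. If my dots hold several virions, I'll underrate the stock.

In dynamic light scattering, this vector forms 400-500 nm clusters when serum is scarce relative to virus. They survive dilution, but added serum disperses them. I suspect the same at tracking concentrations, so I'll choose 10% serum, keep the pH below 7.4, and run a virus-free blank. I'll also compare one aliquot in plain buffer at the same dilution. If clusters matter, serum should give more dots, each smaller and dimmer.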